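When a fraction of normal activity is enough for a full result, large losses become invisible. Yeast, for example, have roughly ten times the Pex7 carrier that they need to ferry proteins into peroxisomes. A transport mutant can therefore look normal under the microscope, and reveal its defect only once the carrier is made scarce.

**Exercise**

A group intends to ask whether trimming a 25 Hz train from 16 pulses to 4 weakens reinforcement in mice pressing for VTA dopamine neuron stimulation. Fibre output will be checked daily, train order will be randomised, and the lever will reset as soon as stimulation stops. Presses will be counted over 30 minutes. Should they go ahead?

**Solution**

This design may also have capacity to spare. The trimmed train is the mutant, press rate is the import signal, and instant access props up performance as surplus carrier does. Mice may press similarly for both trains, probably as fast as they can, making twelve of the pulses seem dispensable.

The group should first pilot a 1 s lockout after train offset, which can separate trains that immediate re-arming leaves level. They should use 10-minute blocks at 0, 1, 3, 10 and 0 s, scoring presses in the last five minutes. The bracket matters because experience varies among labs: 3 s is already too long in one mouse setup, while rats can manage 20 s. Effort requirements need similar care, since 15 presses per train can collapse responding in mice. They should try 5–10, a range supported by rat comparisons of frequency rather than duration.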